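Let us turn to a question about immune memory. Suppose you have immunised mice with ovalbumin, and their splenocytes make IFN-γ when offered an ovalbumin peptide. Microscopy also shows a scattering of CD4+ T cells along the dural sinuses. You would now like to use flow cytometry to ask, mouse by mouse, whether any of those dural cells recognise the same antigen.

Offer the peptide while the dura is still an unbroken sheet, and release the cells later. Your instinct will be to make a suspension first, but with dura that order is reported to cost substantial viability, and you have few responders to spare.

Perfuse the mouse, lift out the dura and submerge it in RPMI with 10% serum, 10 mM HEPES, about 1 µg/mL peptide and brefeldin A. Allow four hours at 37°C in 5% CO₂. Only now do the enzymes come in: use 2.5 mg/mL collagenase D and 125 µg/mL DNase I for half an hour at 37°C. Disperse, filter and wash the cells, label dead cells and surface markers, then fix and permeabilize for IFN-γ staining. You will need no-peptide controls and unprimed mice.

The evidence for better survival comes from a single laboratory and was never quantified. Pilot both sequences on matched duras, looking at viability, live CD4+ numbers and signal over background. Your splenocytes should still be stimulated in suspension.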